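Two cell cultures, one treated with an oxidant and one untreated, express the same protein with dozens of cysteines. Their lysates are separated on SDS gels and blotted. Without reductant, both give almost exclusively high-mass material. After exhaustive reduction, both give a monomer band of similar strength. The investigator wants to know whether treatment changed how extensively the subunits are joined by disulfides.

Start from what sets a subunit's position on the gel. It runs as monomer only when no disulfide joins it to another subunit.

As a simplified model, give a subunit n such bonds, and let reduction break each independently with probability p. Its chance of running as monomer is pⁿ, and its chance of remaining linked is 1 − pⁿ.

At p = 0, every subunit with at least one bond stays linked. At p = 1, every subunit is free. Neither outcome depends on n, so the two usual lanes cannot distinguish light from heavy crosslinking. At p = 0.5, however, a subunit with two bonds is freed one time in four, and one with six bonds one time in 64. The information lies at partial reduction, and the procedure follows.

1. Extraction should not add to n, so lyse without reductant and block thiols with N-ethylmaleimide.
2. The dose giving a useful p is unknown, so split each lysate across a series. An untested first choice is 0, 1, 4, 10 and 30% β-mercaptoethanol in SDS buffer. When n is large, even a high p leaves subunits linked, so a normally complete dose may be partial.
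3. Both samples must experience the same p, so match protein concentration, exposure time and heating, and run them side by side at each dose.
4. All species must be counted, so transfer the entire gel with its wells and calculate oligomer/(monomer + dimer + oligomer).
5. Sensitivity vanishes at the extremes, so fix a dose where the untreated sample shows both monomer and oligomer, then repeat with independent cultures.
6. Test the reasoning by checking that monomer rises as oligomer falls, and that the samples keep their order across informative doses.

Real bonds differ in accessibility, and this explanation is likely rather than proven, so do not solve for n. The measurement gives resistance to reductant and does not give the oligomer fraction inside cells.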